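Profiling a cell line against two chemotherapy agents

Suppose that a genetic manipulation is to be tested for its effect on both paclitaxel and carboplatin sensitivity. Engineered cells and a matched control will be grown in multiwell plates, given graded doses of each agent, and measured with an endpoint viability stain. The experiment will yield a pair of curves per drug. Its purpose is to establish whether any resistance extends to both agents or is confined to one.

Before calling resistance specific to paclitaxel, measure the carboplatin response after 120 hours as well as the standard 72. An incubation that is long enough for one agent may be too brief for the other.

This happens in sulforhodamine B assays of OVCAR-3 cells when miR-141 or miR-200c is inhibited. Three days reveal paclitaxel resistance alone, whereas five days uncover a carboplatin IC50 more than ten times that of the control. Whether other lines, manipulations or stains behave this way is unknown, but a few more plates cost little compared with a mistaken claim of specificity.

Begin by plating engineered and empty-vector cells for three fixation times: the moment of dosing, 72 hours later and 120 hours later. Either 2,500 or 5,000 cells per well is a reasonable starting point in a 96-well format, provided you verify that drug-free cultures are still expanding at the last time point. Fix the first set as you treat the others. Include concentrations below your usual range, because prolonged treatment can lower the IC50.

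After staining, divide each treated reading by the untreated reading for the same line and day. Fit the curves, then divide the engineered line's IC50 by the control's to obtain fold resistance. Perform independent repeats so that each ratio can be quoted with a confidence interval as well as its duration.

Next, allow for proliferation, since unequal growth might itself draw the curves apart over time. From the treated signal T, the untreated signal U and the signal at dosing T0, compute GR = 2^[log(T/T0)/log(U/T0)] − 1, and plot it against concentration.

Finally, interpret the carboplatin curves. Overlap on both days supports a statement of no detectable difference through 120 hours. A late gap that vanishes in the GR plot points toward unequal growth. A late gap that remains should be reported as carboplatin resistance at 120 hours, and any claim of paclitaxel specificity should be dropped.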